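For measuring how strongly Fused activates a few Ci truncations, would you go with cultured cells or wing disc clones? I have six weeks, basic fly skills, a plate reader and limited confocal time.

I'd use cultured cells with a dual luciferase assay, provided your reader does luminescence. Making and crossing new fly lines would take more than six weeks.

1. Transfect S2 cells, which lack endogenous Ci, in 24-well plates with ptc-luciferase, a Renilla control and each truncation, with and without activated Fu. Keep total DNA constant and read at 48 hours.
2. First titrate Ci and cotransfected Su(fu), because excess Ci escapes inhibition and hides the Fu response.
3. Include full-length Ci, no Ci and kinase-dead Fu, in triplicate on three separate days.
4. Report basal activity as well as fold activation, and check expression by western blot.

Discs are better for physiological expression levels, so if the stocks already exist, use your confocal time to confirm the most interesting truncation.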